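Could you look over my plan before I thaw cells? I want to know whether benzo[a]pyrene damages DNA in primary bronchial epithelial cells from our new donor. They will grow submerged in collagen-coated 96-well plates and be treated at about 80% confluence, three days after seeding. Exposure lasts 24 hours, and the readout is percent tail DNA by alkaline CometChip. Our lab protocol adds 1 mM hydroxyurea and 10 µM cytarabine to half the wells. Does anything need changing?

Your concentrations can stay as written. Hydroxyurea and cytarabine hold excision repair intermediates open as strand breaks, and without them benzo[a]pyrene can look negative. The amounts need lowering when bronchial cells have been differentiated at an air-liquid interface, because the standard pair then raises damage in vehicle controls and leaves less room for a response. Your cells are submerged monolayers three days from seeding, and bronchial monolayers tolerate that pair.

1. Prepare a benzo[a]pyrene dilution series with the same DMSO content in every well.
2. Expose for 24 hours, with 1 mM hydroxyurea and 10 µM cytarabine present throughout in one arm and absent from the other.
3. Include ethyl methanesulfonate to confirm that the assay detects damage. It should be positive in both arms, so it cannot verify trapping.
4. Harvest promptly, limit time at room temperature, and score median percent tail DNA per well.
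5. Compare each arm with its own vehicle control.

Check cytotoxicity as usual, and measure CYP1A1 induction to assess the new donor's metabolic competence.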